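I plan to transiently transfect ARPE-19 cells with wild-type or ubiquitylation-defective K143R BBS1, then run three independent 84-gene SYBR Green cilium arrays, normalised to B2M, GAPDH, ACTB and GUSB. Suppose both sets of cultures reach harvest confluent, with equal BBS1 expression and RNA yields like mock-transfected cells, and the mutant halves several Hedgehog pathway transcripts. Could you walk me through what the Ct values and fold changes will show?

Each Ct reflects starting template, so at near-perfect efficiency, halving a transcript delays it by one cycle. You subtract the mean Ct of the four reference genes to get ΔCt, then subtract the wild-type ΔCt from the mutant's to get ΔΔCt.

Mutant toxicity could depress transcripts generally, but enough damage to halve them should usually show as cell loss, reduced RNA yield or shifted reference genes. Your confluent cultures and mock-like yields make that unlikely, and normalisation cancels any uniform decline. Equal BBS1 expression also argues against a dose artefact. Untransfected cells and endogenous BBS1 would tend to dilute the effect rather than create it.

You should therefore see similar reference Cts in both groups, with the affected Hedgehog transcripts appearing about one cycle later in the mutant. For example, with references averaging 19, a target moving from 26 to 27 has ΔCt values of 7 and 8. That gives a ΔΔCt of +1 and a fold change of 0.5, sometimes displayed as −2. Unaffected genes will sit near 1, and BBS1 itself should match between groups. This supports reduced Hedgehog pathway gene expression with K143R relative to wild-type BBS1.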